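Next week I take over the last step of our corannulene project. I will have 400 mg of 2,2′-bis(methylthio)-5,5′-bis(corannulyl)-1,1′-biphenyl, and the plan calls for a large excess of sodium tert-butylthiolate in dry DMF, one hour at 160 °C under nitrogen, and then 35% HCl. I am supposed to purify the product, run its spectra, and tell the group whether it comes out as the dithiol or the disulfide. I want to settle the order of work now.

The question leaves out the answer I should expect. Under exactly these conditions, this substrate sheds one sulfur and closes to 2,8-bis(corannulyl)dibenzothiophene in around 60% yield. If I simply looked for the loss of SMe and the absence of SH, I would call it the disulfide, and neither the symmetry nor the splitting would correct me.

First, I'll use just 20 mg, so that 380 mg stays in hand.

Second, I'll send a quenched sample for high-resolution MALDI, since everything else depends on the sulfur count. Starting from 742.179, a loss of 28.031 puts the dithiol at 714.148, a loss of 30.047 puts the disulfide at 712.132, and a loss of 62.019 puts the dibenzothiophene at 680.160.

Third, I'll isolate the main product and record its NMR spectrum in CDCl₃, because an ion could be a fragment formed in the instrument. The dibenzothiophene's bay protons should be furthest downfield, between δ 8 and 9, with no coupling as large as 2 Hz. That would back up the mass, although I won't dismiss the other structures on a shift alone.

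Fourth, if the group wants an independent comparison, I'll brominate dibenzothiophene at positions 2 and 8, convert it to the bis(boronate) by Miyaura borylation, and attach the corannulyl groups by Suzuki coupling. That gives the same compound from a ring that was closed all along.

Fifth, since the project needs both sulfurs, I'll try another small portion with gentler or briefer heating. The cause of the sulfur loss is unresolved and I can't promise that this will avoid it, so that portion gets the same analysis.

I'll tell the group today to expect the dibenzothiophene. The bulk of the precursor stays in its vial until I have conditions that demonstrably leave two sulfurs in the product.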